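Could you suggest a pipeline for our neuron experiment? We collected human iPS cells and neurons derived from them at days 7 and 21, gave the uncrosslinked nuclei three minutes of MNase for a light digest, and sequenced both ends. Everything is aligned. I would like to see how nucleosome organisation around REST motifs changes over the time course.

Split your reads by length first. Occupied REST sites can produce fragments around 122–137 bp, so standard 130–200 bp selection may show a central "nucleosome" that is really the bound complex.

Use 162–188 bp for the neighbouring nucleosomes, many of which keep linker in your digest. Give 122–137 bp a separate profile, and drop 138–161 bp from the flanking analysis, 147 bp included.

Other groups' results are mixed, so check your own iPS data. Plot length against midpoint distance from the motif, and move the lower cutoff above the central cloud.

Hold the windows fixed across similarly digested time points. Tally midpoints per 10 bp, smooth over three bins and scale each profile by its mean. Look for short fragments on the motif and long ones arrayed around a gap. Then group sites by their iPS central signal and follow both classes in those groups through day 21.

Arrays may outlast the central peak, so they don't establish binding. Before interpreting that peak, get REST ChIP at every stage and H3 ChIP after light and heavier digestion to look for fragile nucleosomes.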